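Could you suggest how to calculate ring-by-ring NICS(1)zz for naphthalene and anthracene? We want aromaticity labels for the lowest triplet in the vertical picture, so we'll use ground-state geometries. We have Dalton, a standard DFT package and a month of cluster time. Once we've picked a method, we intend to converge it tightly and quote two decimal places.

Most people would worry about leaving the triplet geometry unrelaxed, but that is exactly right for your vertical question.

I'm more interested in your picking one method and judging it by its own convergence. Checks made inside a procedure say nothing about how much the procedure itself contributes, so borderline categories look firmer than they are. People measuring fusion between two sets of membrane vesicles meet this: their replicates agree, yet exchanging the fluorescent probes between the sets can change the signal greatly, possibly because dye moves without fusion.

Your equivalent of the probe arrangement is the treatment of electron correlation. The analogy can't give a direction, but the habitual choice, UB3LYP-GIAO, is known to make these triplets about 10–30 ppm too antiaromatic against full π-space CASSCF. The cause isn't established, and ⟨S²⟩ near 2 is no protection. You would probably call anthracene's nonaromatic outer rings antiaromatic.

Use state-optimized CASSCF-GIAO in Dalton with 6-311G(d), taking ten electrons in ten orbitals for naphthalene and fourteen in fourteen for anthracene. Identify each state by symmetry and dominant configurations, keep only the orbital shielding, and call values within a few ppm of zero nonaromatic. Should the larger job prove unaffordable, pair UB3LYP with UHF, which tends to miss the other way, and report modest values that straddle zero as probably nonaromatic.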